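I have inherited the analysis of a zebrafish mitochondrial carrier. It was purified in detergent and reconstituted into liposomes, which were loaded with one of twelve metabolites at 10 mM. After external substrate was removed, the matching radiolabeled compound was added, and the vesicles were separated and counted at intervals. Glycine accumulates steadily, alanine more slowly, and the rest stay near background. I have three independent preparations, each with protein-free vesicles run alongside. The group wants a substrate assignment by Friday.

Seeing glycine and alanine together at 10 mM makes me pause. At that concentration they can raise a detergent-purified carrier's melting temperature by about half a degree to a degree, whatever it transports. If these were melting curves, I would need carriers with unrelated substrates tested alongside before reading anything into the pair.

But nobody measured stability here. These counts record label associated with vesicles over time, with the protein back in a membrane. Making a protein slightly harder to unfold does not give it a route for moving glycine across a bilayer. This is the kind of assay that a thermal hit would have to pass anyway, so I can do the ordinary uptake analysis.

1. I will convert counts to nanomoles using each tracer's specific activity and the counting efficiency, since raw counts cannot be compared between compounds.
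2. I will subtract the matching protein-free value at each time point to account for leakage and carryover.
3. I will divide by the amount of protein incorporated into the vesicles, because reconstitution efficiency varies.
4. I will plot net uptake against time and fit the early, linear portion to obtain a rate in nanomoles per minute per milligram.
5. I will calculate rates separately for the three preparations, then report their mean and spread. Repeated samples from one batch do not count as independent preparations.
6. I will compare all twelve compounds, checking especially whether the slower alanine signal clears the uncertainty in the background.

If both net rates hold up, Friday's report will say that the carrier transports glycine and, more slowly under these conditions, alanine. A concentration series can follow if the group wants Km and Vmax. There is no reason to delay the assignment to purify and melt other carriers.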